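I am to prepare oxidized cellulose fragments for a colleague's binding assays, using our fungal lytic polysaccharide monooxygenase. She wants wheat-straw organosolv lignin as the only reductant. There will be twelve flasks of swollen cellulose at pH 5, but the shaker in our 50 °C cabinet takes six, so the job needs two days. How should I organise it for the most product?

If I made up all twelve and withheld only the enzyme, half would spend a day as a wet mixture. Leaving out the last ingredient doesn't stop the others from changing. Blood in citrate shows this: while it waits on a mixer, platelets clump and the count falls, though nothing has left the tube.

That tells me to distrust the wait, but gives no direction. I might even expect a gain, since soluble phenolics seem to ferry electrons from lignin to the enzyme. In fact, a day at 50 °C with cellulose can reduce the eventual yield, and nobody knows which solid changes. My second six could come up short. Rinsing the soaked lignin would be no rescue, as the washed solid may give only traces.

So I'll weigh twelve portions and leave them dry. Each morning, six flasks get buffer, fresh lignin at 10 mg/mL, 2% cellulose and enzyme at 25 mg per gram of cellulose, all together, for 24 hours. Since other labs' findings vary, I'll also run small replicate held and fresh tubes, with equal enzyme time, before considering premixing for future orders.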